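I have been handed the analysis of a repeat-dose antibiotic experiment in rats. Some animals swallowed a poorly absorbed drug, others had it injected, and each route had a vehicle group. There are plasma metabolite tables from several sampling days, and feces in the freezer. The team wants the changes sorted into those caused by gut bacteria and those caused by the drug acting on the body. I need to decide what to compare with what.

I should compare each arm with its own vehicle and withhold the label "systemic only" from the injected rats. Repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid despite mainly renal clearance, so subtraction could erase microbial effects. If my injected profile resembles the oral one, with several secondary bile acids persistently down, I won't subtract it. I expect hippuric acid to drop regardless of route. Raised taurine-conjugated primary bile acids would indicate gut exposure more selectively, though unchanged levels exclude nothing. Direct evidence is sparse, so I'll have those feces assayed for drug and bacteria.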